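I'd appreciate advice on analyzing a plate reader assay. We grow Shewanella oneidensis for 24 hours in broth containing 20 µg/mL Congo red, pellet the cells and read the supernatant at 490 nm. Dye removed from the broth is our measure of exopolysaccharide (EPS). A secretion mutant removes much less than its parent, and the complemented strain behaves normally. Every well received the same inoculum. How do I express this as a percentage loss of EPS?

Hold off on a percentage, because your cells had to grow in the reagent. Congo red can inhibit envelope mutants at this concentration, and a smaller population removes less dye even when its EPS is normal. Complementation would correct that too.

Begin by growing each strain with and without dye and comparing viable counts at harvest. Then take dye-free cultures and plate tenfold dilutions, in triplicate, on plain agar and agar with 20 µg/mL Congo red. Divide the titer on dye by the plain titer to get plating efficiency. If the mutant's growth and efficiency are both unaffected, toxicity is unlikely. Evidence for the effect is limited and comes from agar, which is why you need the broth comparison.

Alongside this, stain on separate plates with calcofluor white (start at 50 µg/mL) and trypan blue (20 µg/mL). Require similar growth across strains and poor staining of an EPS-deficient control.

Two weakened stains support an EPS reduction, though they cannot quantify it. If both match the parent while survival on Congo red falls, report dye sensitivity with no detectable change in EPS.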